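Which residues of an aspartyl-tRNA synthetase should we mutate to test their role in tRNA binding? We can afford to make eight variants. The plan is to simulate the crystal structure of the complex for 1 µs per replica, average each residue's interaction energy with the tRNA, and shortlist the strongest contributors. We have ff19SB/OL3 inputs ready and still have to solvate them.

Every trajectory frame arises from the protein, RNA and water models acting together, so an average includes any damage they produce. If a fraction f of frames is damaged, a residue's mean energy is

E = (1 − f) × E(intact) + f × E(damaged).

For a residue whose interaction vanishes upon damage, f = 0.5 halves its apparent contribution. Running longer only raises f if the loss lasts.

It follows that water must be chosen to keep f small. Polarizable O3P with ff19SB/OL3 disorganizes some RNA-bound proteins within hundreds of nanoseconds, starting at long loops and termini, while appearing to sample better. Use fixed-charge water. Even there, OPC disrupts some intricate RNA folds in microsecond runs, along with the ribosomal L1 stalk interface. Whether that interface loss extends to your synthetase is uncertain.

Detecting damage therefore requires a reference. Begin with ff14SB/OL3 in SPC/E with matching ions, and plot native protein, interface and tRNA tertiary contacts throughout. Compare any OPC replicas under matched conditions, treating repeated, lasting losses unique to them as probable damage to be viewed directly. Choose the eight variants from the setup whose contacts hold.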